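Can a protein be missed just through where I choose to look? Apparently claudin-23 can. In colon cells this junction protein may run far above its expected position on a blot, probably in stable assemblies, so cutting out the usual strip loses it. More generally, an early selection limits what any later control can discover.

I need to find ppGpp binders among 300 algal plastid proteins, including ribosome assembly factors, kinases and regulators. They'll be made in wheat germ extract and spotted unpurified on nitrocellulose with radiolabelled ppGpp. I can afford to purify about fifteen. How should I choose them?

My shortlist will be the strip I cut out. If I pick only the highest plain-buffer scores, GTP-binding proteins in the extract and library may obscure selective binders, which I'd never retest. This probably happens with pppGpp in bacterial lysates, but with my extract and probe it's a suspicion.

Looking more widely isn't affordable, so I'll try using unlabelled GTP to discover candidates. In a pilot, 100 µM should reduce blank-extract and GTPase signals while keeping a known selective binder clear of background. If not, I'll titrate. Then all 300 get screened with and without GTP, with Z calculated separately for each plate and condition. I'll draw my fifteen from wells above 2.5 in either, including those that emerge only with competitor.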